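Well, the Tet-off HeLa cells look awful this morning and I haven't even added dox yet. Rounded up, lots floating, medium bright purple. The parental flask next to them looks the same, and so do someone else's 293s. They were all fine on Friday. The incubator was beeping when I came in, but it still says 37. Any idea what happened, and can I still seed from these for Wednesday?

The incubator has almost certainly lost its CO2, most likely because the cylinder ran out over the weekend. Without it, bicarbonate medium turns alkaline and purple while the temperature stays at 37. I wouldn't seed Wednesday's experiment from these, since survivors will be stressed and may respond differently to dox.

1. Check the CO2 reading and cylinder gauge, and swap the cylinder if it's empty. If there's gas, look for a closed valve, loose tubing or a door that isn't sealing. If the display claims 5%, check it with an independent meter.
2. Move the flasks to a working incubator and warn the other users.
3. Replace the medium with fresh, warm medium, using your usual tet-free serum. Be gentle with whatever is still attached, and don't split today.
4. Thaw a vial of each line today, or ask whether anyone has a healthy flask in another incubator, which is your best chance of keeping Wednesday.

Look again tomorrow. If plenty have flattened out, give them a passage or two and use them once they're growing normally with viability above 90%. If they're still rounded or floating, discard them, unless they're your only stock. Recovered or freshly thawed cells probably put the experiment early next week.

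If the cylinder emptied unusually fast, brush soapy water over the fittings to find the leak before you lose the next one.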